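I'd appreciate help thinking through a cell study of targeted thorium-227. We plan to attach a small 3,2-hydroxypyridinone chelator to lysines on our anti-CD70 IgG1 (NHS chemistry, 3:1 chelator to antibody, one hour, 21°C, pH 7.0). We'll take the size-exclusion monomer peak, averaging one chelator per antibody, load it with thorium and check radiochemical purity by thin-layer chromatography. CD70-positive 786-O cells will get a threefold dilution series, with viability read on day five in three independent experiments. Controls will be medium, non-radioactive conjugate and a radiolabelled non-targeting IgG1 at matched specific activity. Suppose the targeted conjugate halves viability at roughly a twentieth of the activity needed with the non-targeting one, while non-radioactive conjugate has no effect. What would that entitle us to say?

The non-targeting IgG1 measures the damage from thorium and its daughters in the medium, plus any nonspecific uptake. With specific activity matched, a twentyfold gain in potency points to the targeted antibody holding thorium on or inside the cells. The inactive non-radioactive conjugate tells you that antibody and chelator alone do not explain the effect.

Might lysine coupling have damaged the binding sites? An IgG1 has roughly 80 to 90 lysines, mostly away from those sites, so at an average of one small chelator per antibody, most molecules should bind normally. Any loss of binding would also make the conjugate behave more like the control, narrowing the gap, so it could not explain your result.

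Provided the shift holds across your three experiments, you can say that the anti-CD70 conjugate causes targeted, radiation-dependent loss of viability in cultured 786-O cells, with about twenty times the potency of non-targeted thorium-227 on day five.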